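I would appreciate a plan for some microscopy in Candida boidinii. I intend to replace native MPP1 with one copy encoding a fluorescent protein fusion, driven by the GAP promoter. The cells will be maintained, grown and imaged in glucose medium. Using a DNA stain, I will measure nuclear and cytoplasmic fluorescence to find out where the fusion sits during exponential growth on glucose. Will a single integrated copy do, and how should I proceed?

Yes, one copy will do. This design causes trouble when cells have to grow on methanol, where a single GAP-driven MPP1 provides too little activator and C. boidinii cannot grow. Your cells stay on glucose throughout. There they grow normally and make enough tagged protein to see. GAP also suits the purpose, since the native promoter depends on methanol for induction.

1. Build the fusion and sequence it to confirm the reading frame and promoter junction.

2. Integrate it, then confirm loss of the native gene and the presence of a single copy. Keep two or three independent clones so that you can check that they give the same pattern.

3. Grow the clones and the untagged parent to mid-exponential phase in a defined, low-fluorescence glucose medium. Harvest them at similar densities, well before the glucose runs out.

4. Run an immunoblot against the tag to check that the fusion is intact. Free fluorescent protein would add a diffuse signal and distort your ratio.

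5. Apply a DNA stain whose emission is well separated from that of the tag, and mount the cells in the same glucose medium. Include unstained tagged cells and stained untagged cells to check for bleed-through.

6. Set the exposure so that the brightest nuclei are not saturated, and keep it fixed. Collect short z-stacks from several fields per clone, choosing fields in transmitted light to avoid favouring bright cells.

7. Outline nuclei from the DNA channel and cells from the transmitted-light image. Subtract the background measured in the untagged parent, then divide mean nuclear intensity by mean cytoplasmic intensity for each cell.

8. Repeat with fresh cultures on separate days, and summarise the ratios by culture.

Go ahead with the single GAP-driven copy and book the microscope.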